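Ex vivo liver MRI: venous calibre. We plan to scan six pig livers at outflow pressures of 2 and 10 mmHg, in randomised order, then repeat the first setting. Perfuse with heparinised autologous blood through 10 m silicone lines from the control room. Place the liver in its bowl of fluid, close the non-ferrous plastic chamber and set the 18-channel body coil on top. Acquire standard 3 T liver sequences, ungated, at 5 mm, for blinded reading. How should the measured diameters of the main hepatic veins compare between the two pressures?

The measured diameter is the boundary between luminal and parenchymal signal, and the true diameter follows the pressure across the vein wall. Hepatic veins are thin-walled and compliant at low pressures, so raising outflow pressure from 2 to 10 mmHg should make them rounder and wider.

The chamber might seem likely to obscure that boundary. However, ordinary plastic is essentially transparent to the radiofrequency field, and its main effect is to hold the coil a few centimetres further away. That costs some signal, but far too little to hide veins roughly a centimetre across. The surrounding fluid reduces susceptibility distortion at the liver surface, and there is no breathing to require gating.

Partial volume and flow effects could also shift the apparent edge. Slices of 5 mm blur small branches, but in-plane resolution is typically around 1 to 1.5 mm, adequate for the main veins at matched landmarks. If no distension occurred, changed flow would mostly alter luminal brightness, and would be unlikely to produce a reversible outward movement of the wall across different sequences.

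The pressure reference needs the most practical care. Ten metres of return tubing can add several to tens of mmHg, depending on bore and flow, and a 10 cm height difference adds nearly 8 mmHg. A large offset could leave the veins nearly fully distended at both settings. The stated pressures must therefore be those at the caval outlet, zeroed at liver height with the chamber vented. Set that way, line length does not affect the comparison.

The main hepatic veins should measure larger at 10 mmHg than at 2 mmHg, as a rough estimate by one to a few millimetres, most clearly along their short axis. Repeating the first setting should return them close to their initial diameters, perhaps with slight residual enlargement after the higher pressure.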